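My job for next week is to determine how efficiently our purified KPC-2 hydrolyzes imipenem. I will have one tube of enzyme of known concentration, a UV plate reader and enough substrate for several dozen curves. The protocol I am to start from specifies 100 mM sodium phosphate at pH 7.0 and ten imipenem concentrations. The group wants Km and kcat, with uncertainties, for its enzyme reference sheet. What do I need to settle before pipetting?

First I will replace the assay buffer with 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Phosphate competes with substrate for KPC-2, and the protocol's concentration is far above the apparent Ki of about 7 mM. It raises the imipenem Km without consistently altering kcat, so I could get tight error bars around constants that undersell the enzyme.

I cannot rescue such data by arithmetic. The Ki is only approximate, and a general buffer or salt effect may be mixed in. Nor should I borrow a factor from cephalothin, whose efficiency is about fivefold better in dilute HEPES than in 50 mM phosphate. I need to measure imipenem itself.

Second, I will leave the HEPES dilute. It is tempting to match the old 100 mM, but that would roughly triple Km for cephalothin, so I can't treat HEPES as inert.

Third, I will run a pilot curve to locate Km and spread my ten concentrations on both sides of it. I will take replicate initial rates, subtract enzyme-free blanks and fit v = kcat[E][S]/(Km + [S]).

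Fourth, I will repeat those curves at several buffer concentrations between 10 and 100 mM. Every solution gets the same final pH and enough NaCl to reach the same ionic strength. If Km or kcat drifts along the series, my constants depend on the mixture. To see whether the drift is competitive, I will fit all the curves together and compare competitive, uncompetitive and mixed models.

Finally, I will write the buffer, its concentration and the salt beside every number, so that people compare like with like. If anyone needs a phosphate run to match older records, I will label it apparent. The main entry on the sheet will be the one from 10 mM HEPES with NaCl.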